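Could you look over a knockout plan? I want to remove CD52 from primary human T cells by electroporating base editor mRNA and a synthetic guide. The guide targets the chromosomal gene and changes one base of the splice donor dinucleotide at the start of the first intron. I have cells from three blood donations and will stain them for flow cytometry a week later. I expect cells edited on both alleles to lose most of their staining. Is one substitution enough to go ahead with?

Yes, go ahead with the single edit. One donor substitution is a poor off switch in transfected fluorescent reporters with consensus flanks, probably because U1 still pairs well and many plasmid copies supply enough spliced message to clear the gate. Those constructs need two hits. Your target is a chromosomal gene with two copies, so that plasmid surplus is absent. In natural genes, changing either donor base usually cripples normal splicing.

1. Electroporate your guide alongside a nontargeting guide, with the same editor dose.
2. Sequence the target to measure the intended edit and any bystander changes.
3. Stain at one week, gate on live single cells, and set the negative boundary with a control lacking the CD52 antibody. Report both the negative fraction and the staining intensity.
4. Compare protein loss with editing, remembering that a cell with one intact allele can remain positive.

If well-edited cells keep their staining, allow longer for protein turnover and use RT-PCR to look for residual or cryptic splicing. There is no reason to design a second edit now.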